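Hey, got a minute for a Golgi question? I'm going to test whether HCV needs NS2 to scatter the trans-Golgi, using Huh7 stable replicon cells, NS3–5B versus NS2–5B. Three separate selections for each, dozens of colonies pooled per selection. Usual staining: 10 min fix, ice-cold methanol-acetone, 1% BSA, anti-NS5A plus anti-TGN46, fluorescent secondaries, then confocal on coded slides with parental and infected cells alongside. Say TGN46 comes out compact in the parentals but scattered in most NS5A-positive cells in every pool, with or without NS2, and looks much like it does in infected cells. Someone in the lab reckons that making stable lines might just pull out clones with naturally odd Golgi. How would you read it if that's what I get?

I'll take the selection worry first. One clone could easily have an odd Golgi, but you would need most of dozens of founders to have one, in six separate selections, from parents whose Golgi is compact. Chance won't do that. Replicon selection does enrich permissive cells, so a systematic bias is conceivable, but it would require a rare, heritable scattered Golgi tightly linked to permissiveness. Infected cells showing the same pattern without colony selection make induction by HCV much the simpler explanation. They also argue against the selection drug, presumably G418, causing it through lysosomal accumulation or translational stress.

What else does the handling do? Methanol-acetone extracts lipids, precipitates proteins and shrinks cells, so it can roughen Golgi outlines. But TGN46 is a transmembrane protein that should stay put, and the parentals remain compact after the same solvent, coverslips, washes and mounting. The BSA arrives after fixation and cannot move organelles. Traces of bovine IgG in it could bind an anti-sheep secondary, if you use one, but that would add haze to every slide.

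The labels deserve a thought because parentals have no NS5A. Bleed-through or a cross-reacting secondary could paint NS5A puncta into the TGN46 channel only in positive cells. Still, that would add dots around a surviving compact TGN, and it couldn't erase that structure. Sequential scanning and a replicon slide without anti-TGN46 would check this cheaply.

So I'd read your result as showing that NS2 is not required for trans-Golgi scattering in these cells, and that a replicating NS3–5B replicon is sufficient. Naturally odd clones are an unlikely explanation. NS2 could still affect the speed or degree of scattering. If your colleague wants direct evidence, cure a pool with an antiviral after withdrawing selection, and I'd expect TGN46 to become compact again.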